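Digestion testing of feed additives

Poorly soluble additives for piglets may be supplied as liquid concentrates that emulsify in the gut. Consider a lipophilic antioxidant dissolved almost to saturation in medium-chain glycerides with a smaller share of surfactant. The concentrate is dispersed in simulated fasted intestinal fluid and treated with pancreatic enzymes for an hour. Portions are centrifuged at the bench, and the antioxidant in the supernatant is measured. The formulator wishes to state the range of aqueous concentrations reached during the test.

Take one portion immediately before enzyme addition and another about 5 minutes afterwards, inhibiting its lipase at once. The first is usually highest, because finely dispersed droplets remain in the supernatant. The second targets the minimum, when solute can separate as dense oil and precipitate. Since this loss partly reverses, an endpoint reading can understate the range. Centrifuge both alike, exclude the settled oil, and compare each with an uncentrifuged total. The timing is drawn from limited work on one acidic drug and its salts, so confirm it for an additive with a pilot time course.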